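Five days in 3% serum can leave a cancer cell line almost unable to form colonies in soft agar, even though the agar contains the full 10%. Nobody knows why. Against that depressed baseline, a drug given during those days can seem to confer a new ability to grow.

Likewise, Acinetobacter bacteria from an unshaken starter culture build much more biofilm than those from a shaken one, even at equal starting density, probably because accumulated signals have primed them to attach. In both assays, matching the test conditions leaves the effects of earlier handling in place.

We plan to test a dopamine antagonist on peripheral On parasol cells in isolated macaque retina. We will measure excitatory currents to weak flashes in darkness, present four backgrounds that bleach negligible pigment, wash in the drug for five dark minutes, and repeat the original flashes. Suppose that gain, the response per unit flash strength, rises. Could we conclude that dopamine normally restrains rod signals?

The two measurements look identical but have different pasts. The background series, like the low serum or the unshaken flask, precedes a standard test and can change its outcome. Here, only the drug measurement follows it.

The direction is a fact about this circuit. A nonlinearity suppresses weak responses in darkness, holding gain slightly below its peak, and this suppression appears to weaken after light exposure, even with negligible bleaching. Gain could therefore rise without any drug, and dopamine would get undeserved credit. Recovery time is poorly known, so a return to darkness is unreliable for judging either drug action or drift.

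1. Use separate, fresh pieces for drug and vehicle, with matched timing.
2. Collect all dark responses, at several flash strengths, before any background.
3. Immediately measure gain on a reference background near 0.05 isomerizations per rod per second.
4. Repeat that reference with fixed flashes after each test background, and exclude stretches with persistent shifts within a drug condition.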